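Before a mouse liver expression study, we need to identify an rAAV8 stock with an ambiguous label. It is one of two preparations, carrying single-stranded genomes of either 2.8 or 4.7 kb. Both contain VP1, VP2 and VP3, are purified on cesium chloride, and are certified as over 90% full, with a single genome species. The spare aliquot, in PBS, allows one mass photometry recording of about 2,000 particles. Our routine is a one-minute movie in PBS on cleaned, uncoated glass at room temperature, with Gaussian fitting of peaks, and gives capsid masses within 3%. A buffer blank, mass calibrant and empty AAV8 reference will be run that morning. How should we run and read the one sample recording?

Your two candidates share a capsid, so the distinction rests on genome mass. An empty AAV8 particle is about 3.7 MDa, and single-stranded DNA adds roughly 0.31 MDa per kilobase. That predicts about 4.6 MDa for the shorter genome and 5.2 MDa for the longer. A 3% error is around 0.15 MDa, comfortably less than half their separation.

Mass photometry is usually calibrated on proteins, and assumes that the sample scatters similarly per unit mass. Your particles contain DNA, which responds somewhat differently. However, that difference applies only to the cargo, and even a tenth of the larger genome is just 0.15 MDa. It is unlikely to turn one candidate into the other.

Variation in the proportions of VP1, VP2 and VP3 broadens the peak and can shift it slightly between preparations, but should fall well short of the gap. Residual cesium should be negligible after exchange into PBS. Two copies of the shorter genome would exceed normal packaging capacity, and the certificates argue against mixtures anyway.

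Capsids land readily on clean glass, and I would not expect appreciable genome release in one minute at room temperature, so there is no reason to coat the surface or change buffer. Two thousand particles are ample to locate one dominant peak. With over 90% full, the internal empty peak may be too small to fit, but your separate reference supplies that baseline.

Run your usual one-minute recording unchanged, first confirming that the empty reference reads near 3.7 MDa with the same settings. Fit the sample's main peak and subtract the reference mass. An excess near 0.9 MDa identifies the 2.8 kb stock, while one near 1.45 MDa identifies the 4.7 kb stock, with the dividing line at about 1.15 MDa. I am very confident that this single recording will fall clearly on one side and settle the label.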